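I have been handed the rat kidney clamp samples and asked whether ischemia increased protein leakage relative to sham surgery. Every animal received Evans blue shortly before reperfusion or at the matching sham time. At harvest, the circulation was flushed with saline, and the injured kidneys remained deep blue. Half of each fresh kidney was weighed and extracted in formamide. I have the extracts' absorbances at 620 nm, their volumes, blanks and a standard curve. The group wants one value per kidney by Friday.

Could the dye mislead me here? It does when someone searches thin paraffin sections by brightfield, where blood looks blue but leaked dye can go unseen. That job would need albumin immunostaining. My readings come from extracts of fresh tissue, so nothing depends on seeing color in a processed slice. I will use the usual calculation. I will subtract the blank, read concentration from the standard curve, multiply by extract volume and divide by tissue weight. Then I will compare micrograms of dye per gram between clamped and sham kidneys.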